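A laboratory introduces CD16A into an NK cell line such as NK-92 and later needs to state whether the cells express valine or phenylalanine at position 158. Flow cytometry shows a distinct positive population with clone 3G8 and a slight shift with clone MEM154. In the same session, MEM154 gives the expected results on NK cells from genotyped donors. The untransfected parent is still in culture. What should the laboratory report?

Most people would first apply the donor rule, under which 3G8-positive, MEM154-weak cells are F.

**Question 1. Why is that conclusion unsafe?**

Transfectants expressing V can give the same pattern. They may carry ten to a hundred times less CD16 than primary NK cells, which probably leaves too little for a strong MEM154 signal. That explanation has not been tested directly, and the evidence comes from one laboratory. The donor control shows that MEM154 works at donor receptor levels, while the 3G8 peak shows that receptor is present. Neither shows that MEM154 could detect V on this line.

**Question 2. How should the variant be assigned?**

First establish surface expression by dividing the 3G8 geometric mean fluorescence by that of its isotype control. This only approximates density, because 3G8 somewhat favors V.

Then assign the variant from sequence. A verified construct sequence will serve, but amplified cDNA from the cells, covering residues 48 and 158, is better. Include the parent, which retains endogenous FCGR3A, and a reaction without reverse transcriptase to reveal DNA carryover. If constructs were co-transfected, use deep sequencing, since their proportions may be unequal. Meanwhile, report "CD16A-positive by 3G8; residue 158 undetermined."

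**Question 3. Which other results could support the assignment?**

MEM154 can help if sequence-verified V and F transfectants are stained alongside, matched for host, culture conditions and approximate 3G8 signal. Interpret its signal, or its ratio to 3G8, only if those controls separate reproducibly. Otherwise, weak staining is uninformative and does not contradict a V sequence.

Withdrawing IL-2 overnight cannot decide the matter, because 3G8 staining may rise without a useful gain in MEM154. Killing assays cannot decide it either, since the variants perform similarly at saturating antibody and F's disadvantage at lower doses depends on the target.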